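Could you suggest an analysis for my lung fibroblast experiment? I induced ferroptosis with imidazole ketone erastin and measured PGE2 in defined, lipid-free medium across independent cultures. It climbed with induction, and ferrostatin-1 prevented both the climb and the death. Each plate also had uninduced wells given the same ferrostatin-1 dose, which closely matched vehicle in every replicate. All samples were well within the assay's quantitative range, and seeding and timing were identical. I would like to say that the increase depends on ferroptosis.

You can read this as an ordinary rescue. Such results mislead when ferrostatin-1 lowers prostaglandin output in healthy cells, because co-treated wells can then match vehicle while sitting well above their proper baseline. Your uninduced wells given the drug matched vehicle at measurable concentrations, so vehicle is a fair reference. Your medium also brings no PGE2 that could be left over when cells die.

Go ahead with the standard analysis. Take logs of the concentrations and treat each independent culture as a block. Compare induced with vehicle, then co-treated with induced, and give the co-treated to vehicle ratio to show how complete the rescue is. Report fold changes with confidence intervals, and plot absolute concentrations for all groups beside the death measurements.

You can write that induction increased PGE2 release and ferrostatin-1 prevented it, supporting dependence on the ferroptotic process. As usual, a second inducer and a genetic rescue would strengthen the paper. Avoid saying that the cells must die to release PGE2, since the drug stops lipid peroxidation as well.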